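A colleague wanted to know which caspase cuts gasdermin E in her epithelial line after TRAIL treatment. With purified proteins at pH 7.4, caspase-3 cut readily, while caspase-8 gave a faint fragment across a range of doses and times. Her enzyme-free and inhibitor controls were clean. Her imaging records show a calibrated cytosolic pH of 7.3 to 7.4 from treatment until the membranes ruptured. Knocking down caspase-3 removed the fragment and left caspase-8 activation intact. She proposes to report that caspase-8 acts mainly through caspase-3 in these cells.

Her reading is sound. Before accepting that a protease acts indirectly, a reviewer should ask whether the assay buffer resembles the cells at the time of cleavage. A neutral buffer can mislead when cells acidify, as stressed, dying or lactic acid-exposed cells may. Caspase-8 cuts gasdermin E markedly better at pH 6.5, at the Asp270 site that caspase-3 also uses, and it appears to bypass caspase-3 in acidified cells. The evidence for this is limited, but had her cells acidified, it would have justified comparing pH 7.4, 7.0 and 6.5 before concluding anything.

Her cells, however, remain at pH 7.3 to 7.4 under the actual stimulus, right up to rupture. Her buffer already matches the conditions that the enzymes meet, so better cleavage in acid would not change the interpretation. The knockdown agrees with the biochemistry, since activated caspase-8 does not sustain the fragment without caspase-3.

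She should write it up as planned, stating that caspase-8 cleaves weakly at pH 7.4 and that caspase-3 is the main route in this line under TRAIL.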